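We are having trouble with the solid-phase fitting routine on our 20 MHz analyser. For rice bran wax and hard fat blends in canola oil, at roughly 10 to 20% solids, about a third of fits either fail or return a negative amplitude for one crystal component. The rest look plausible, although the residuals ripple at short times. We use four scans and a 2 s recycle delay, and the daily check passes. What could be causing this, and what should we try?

Most likely the fit has too many free parameters for a weak solid signal. Wax and hard fat decays look similar, so their amplitudes trade off until one turns negative. I would work through these in order:

1. Constrain the fit. Measure the wax and hard fat separately in oil, with the same temperature and cooling history, then fix those shapes and fit only non-negative amplitudes. This also addresses ripple caused by an unsuitable line shape.
2. Improve the signal. Use 64 scans for four times the signal-to-noise ratio. Your 2 s delay probably also saturates the crystals, so compare 2, 10 and 20 s and use the shortest that gives the full solid amplitude.
3. Check for probe ringing, which the daily check can miss. Run an empty tube and plain canola oil. If either ripples, subtract the empty-tube signal or start the fit a few microseconds later, and check the tuning.

To distinguish them quickly, run one troublesome tube five times at each scan count. Scatter that shrinks with averaging is noise, while ripple that persists only with solids present means the model is wrong.

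If the components still won't separate, report total solids and use diffraction for crystal form. Don't just discard failed fits, as that biases the results.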